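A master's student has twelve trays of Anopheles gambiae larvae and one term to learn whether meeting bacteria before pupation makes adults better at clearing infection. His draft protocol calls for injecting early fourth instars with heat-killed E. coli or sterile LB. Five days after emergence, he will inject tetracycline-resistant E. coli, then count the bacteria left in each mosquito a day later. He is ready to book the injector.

**1. Which change matters most, and why?**

He should make live E. coli the main larval treatment. Killed cells avoid carryover but may do no more than the wound itself, whereas live cells can cut adult loads by more than half. The stimulus apparently has to last through metamorphosis.

**2. How should he set up the groups?**

He should inject 69 nL of fresh, tetracycline-sensitive culture, at an OD600 near 5, into the mesothorax, plating it to confirm about 34,000 colony-forming units. Comparison larvae receive nothing, LB, killed culture, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. Plating challenged adults on tetracycline excludes the larval strain. He needs at least three trials with ten adults per treatment and sex, and should analyze treatment, sex and their interaction.

**3. What could he conclude if only live cells and beads protect?**

That would support persistence as the explanation, which so far rests on thin evidence. He should also plate unchallenged adults without antibiotic and count their hemocytes. Surviving bacteria or raised counts indicate transstadial immune activation, since strict priming requires a return to rest.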